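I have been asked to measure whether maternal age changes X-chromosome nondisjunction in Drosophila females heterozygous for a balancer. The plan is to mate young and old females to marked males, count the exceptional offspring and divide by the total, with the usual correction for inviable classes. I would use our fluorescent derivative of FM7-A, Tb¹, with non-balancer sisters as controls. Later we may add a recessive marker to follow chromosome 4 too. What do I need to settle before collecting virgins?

The balancer comes first. FM7-A, Tb¹ is known to carry an X;4 translocation, so I should treat our derivative as translocated, although not every lab's copy is known to be affected. Bar and Tubby mark the large piece, Ts(1). The X tip and rDNA sit on an unmarked fourth, Ts(4).

That undermines my calculation. Balancer sons without Ts(4) die for lack of essential tip genes, and the usual correction ignores those deaths. Balancer daughters can live without it, though perhaps less well. Even my controls could carry Ts(4), since flies with normal X chromosomes are viable and fertile with it.

If replacing the stock would be costly, I can test it first.

1. I cross balancer females to ci gvl ey sv males, ideally with another balancer in parallel.
2. I backcross several balancer daughters to males of that marker stock.
3. I score about 50 balancer sons for the recessive markers and examine their balancer sisters.
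4. If no sons show the markers but some sisters do, I assume the translocation. If roughly half the sons show them, I can use the stock normally.

Otherwise I should rebalance over another X balancer and replace the fourth chromosomes too, allowing a few generations. Changing only the X could leave Ts(4) behind. That is also the first thing to try for making our later fourth-chromosome marker homozygous.

Could I patch the stock? Dp(1;f)1187 supplies the tip and lets Ts(1) males live without Ts(4). However, it adds a chromosome to follow and does not return rDNA to the balancer, and yield, fertility and stability aren't established. For other work I could write both pieces into each cross and size it from a pilot scored by sex, but here segregation is the very thing I am measuring.

I will build both groups from another balancer stock, with fourth chromosomes from a background that never carried Ts(4).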